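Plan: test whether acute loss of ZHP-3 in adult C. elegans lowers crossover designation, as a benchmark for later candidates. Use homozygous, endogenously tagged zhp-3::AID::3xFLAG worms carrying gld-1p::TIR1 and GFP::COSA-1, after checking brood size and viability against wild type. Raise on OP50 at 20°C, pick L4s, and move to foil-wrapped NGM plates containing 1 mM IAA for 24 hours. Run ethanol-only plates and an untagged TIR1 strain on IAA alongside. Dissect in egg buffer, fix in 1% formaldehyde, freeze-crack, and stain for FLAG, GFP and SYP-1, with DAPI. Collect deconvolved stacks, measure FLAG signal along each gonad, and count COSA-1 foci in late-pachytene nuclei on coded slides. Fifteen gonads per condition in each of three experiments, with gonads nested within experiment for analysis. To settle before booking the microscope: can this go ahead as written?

The gonad is effectively a conveyor belt, so we should first ask what the scored nuclei were doing when auxin arrived. Nuclei move roughly one row per hour, and bright COSA-1 foci appear around the transition from mid to late pachytene. Auxin-induced degradation usually takes a few hours or less. After 24 hours, the late-pachytene nuclei should therefore have passed through designation with ZHP-3 already depleted, even if they entered meiosis before treatment. Foci left over from before exposure are unlikely to hide an effect.

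Next, does degradation reach the right place? The gld-1 promoter drives TIR1 in the germline, and ZHP-3 is a nuclear protein that should be accessible to it. Depletion could be incomplete in late pachytene, but we are measuring FLAG along each gonad, so we would see residual protein where we count. A dose of 1 mM IAA is standard, and foil protects it from light.

Could the tag or treatment lower counts by itself? Brood size and viability screen for a seriously impaired allele, while ethanol-only worms reveal any auxin-independent loss against the expected six foci per nucleus. The untagged TIR1 strain on IAA covers effects of the compound and of activating TIR1. Starting at L4 also leaves the early establishment of the germline undisturbed.

We might also worry that fewer foci reflect failed synapsis or mistaken staging. ZHP-3 is not required to assemble the synaptonemal complex, and SYP-1 staining lets us check that it remains intact. Crossover failure can prolong earlier prophase features, but gonad position, DAPI and SYP-1 let us locate late pachytene independently of COSA-1. The experiment will not fully separate forming designated sites from maintaining them, although a benchmark for reduced designation does not require that distinction.

I'm fairly confident that the risk of a misleading result is low, because the timing covers the relevant window and the existing controls address the plausible alternatives. We can go ahead as written and book the microscope.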